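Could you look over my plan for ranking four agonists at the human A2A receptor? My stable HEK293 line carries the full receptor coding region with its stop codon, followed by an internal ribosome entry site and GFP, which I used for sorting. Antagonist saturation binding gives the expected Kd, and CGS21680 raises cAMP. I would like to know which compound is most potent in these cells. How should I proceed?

Run full cAMP concentration-response curves for all four agonists in your present line, with CGS21680 as the reference on each plate. Fit EC50 and maximum, repeat on separate days and rank by mean log EC50.

A bulky purification cassette fused to the A2A tail can reduce agonist potency despite normal antagonist binding, and that would call for moving it to the N-terminus. Your receptor ends at its own stop codon, however, and GFP is translated separately. Nothing is attached to the tail, so there is no reason to rebuild the construct.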